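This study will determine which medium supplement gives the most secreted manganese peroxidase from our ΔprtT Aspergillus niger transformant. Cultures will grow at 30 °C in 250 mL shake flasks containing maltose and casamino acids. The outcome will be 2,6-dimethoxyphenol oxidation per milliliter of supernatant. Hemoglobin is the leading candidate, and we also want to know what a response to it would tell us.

A response to hemoglobin will not be interpreted as heme shortage, because heme-free soy protein or skim milk can produce an equal or larger increase in this host. Albumin will not serve as the sole protein control. It yields about half of hemoglobin's activity, and the remainder is easily miscredited to heme.

Because laboratories report differing results, we will test our transformant in five triplicate arms: no supplement, soy at 5 g/L, hemoglobin at 2.5 g/L, fresh unautoclaved hemin at 500 mg/L, and soy plus hemin. Soy will come from a 50 g/L stock autoclaved for 15 minutes at 121 °C. Hemoglobin will be filtered at 0.2 μm, since autoclaving would more than halve the resulting activity.

On days two and four, we will subtract the matching untransformed-host reading from each arm to remove peroxidase-like background. Gain will equal corrected activity minus corrected unsupplemented activity.

The comparison selects a supplement without identifying a mechanism. We will adopt soy if its gain reaches hemoglobin's, including hemin only for a further improvement. Failing that, we will adopt the highest-gaining supplement, or examine expression and secretion if none helps.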